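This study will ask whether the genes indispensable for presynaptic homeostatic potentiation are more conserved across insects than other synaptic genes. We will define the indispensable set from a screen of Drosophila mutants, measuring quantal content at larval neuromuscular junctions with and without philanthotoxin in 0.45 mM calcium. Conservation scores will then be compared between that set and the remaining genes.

Every hit will be retested at 1.5 mM calcium before the gene set is fixed. Some mutants induce potentiation but cannot express it in low calcium, so the screen alone could put dispensable genes into the conservation analysis. Magnesium and recording method will match the screen. Within each genotype and concentration, we will compare quantal content (mean evoked divided by mean miniature amplitude) between treated and untreated muscles. Lines that recover will be classed separately as calcium-sensitive. Only genes whose loss blocks potentiation at both 0.45 and 1.5 mM, with controls compensating, will enter the indispensable set.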